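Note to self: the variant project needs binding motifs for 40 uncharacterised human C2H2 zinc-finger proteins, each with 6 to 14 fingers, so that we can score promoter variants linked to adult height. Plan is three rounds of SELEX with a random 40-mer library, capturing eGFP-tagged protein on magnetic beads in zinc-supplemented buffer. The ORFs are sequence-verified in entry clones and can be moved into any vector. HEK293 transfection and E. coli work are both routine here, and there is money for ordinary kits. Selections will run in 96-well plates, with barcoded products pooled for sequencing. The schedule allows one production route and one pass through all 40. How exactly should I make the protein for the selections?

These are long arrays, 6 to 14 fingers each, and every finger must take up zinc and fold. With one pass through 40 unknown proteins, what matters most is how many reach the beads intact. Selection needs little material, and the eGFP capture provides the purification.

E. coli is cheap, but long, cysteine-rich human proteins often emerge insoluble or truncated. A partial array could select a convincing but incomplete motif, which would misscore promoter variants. HEK293 transfection is routine and looks like the natural alternative, but I should ask whether protein made in its own host is actually more usable on a bead. Some could remain on chromatin or arrive with partners attached. There is also money for wheat germ extract, which is eukaryotic, avoids toxicity and needs no extraction step.

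Reasoning takes me only as far as those possibilities. The deciding point is empirical and does not follow from my list of facts: human zinc-finger arrays tend to yield motifs much more often from wheat germ than from human lysate or bacterial translation. No explanation for this is established. The direct check would be motif enrichment from a handful of proteins made both ways, since a green, full-length product can still select nothing.

As the schedule allows one pass, I will make all 40 by coupled wheat germ transcription and translation, from SP6 constructs carrying N-terminal eGFP. Each selection will get 5 µL per round, captured for an hour on anti-GFP beads and washed before the library goes in with zinc. I will run one established binder and one tag-only sample alongside. I am reasonably confident of the choice, and will plan on roughly twenty motifs.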